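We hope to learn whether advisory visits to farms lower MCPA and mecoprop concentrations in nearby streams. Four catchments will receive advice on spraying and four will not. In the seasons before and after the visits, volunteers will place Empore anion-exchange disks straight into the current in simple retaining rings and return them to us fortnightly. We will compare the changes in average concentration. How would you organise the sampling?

Give your volunteers disks already covered with 0.2 µm polyethersulphone membranes, which don't noticeably delay herbicide uptake. Unprotected disks can turn fragile after about a week in river water. Whether that anecdotal laboratory problem occurs in streams is an open question, but bare disks can also give noisier results, obscuring any improvement.

Reserve them for trying one-to-four-day screens, after checking their durability locally. Since mecoprop uptake may stay near linear for only about ten days even when covered, exchange covered samplers weekly in all eight catchments, in both seasons.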